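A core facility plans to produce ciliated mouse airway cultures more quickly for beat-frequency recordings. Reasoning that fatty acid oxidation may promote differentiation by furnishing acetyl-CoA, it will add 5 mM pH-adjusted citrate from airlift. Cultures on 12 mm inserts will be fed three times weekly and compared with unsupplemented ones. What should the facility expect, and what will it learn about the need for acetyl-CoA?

The scheme floods a working pathway with a source of its own product. Metabolic pathways often slow when their products accumulate, so enrichment can end up resembling inhibition. If citrate restrains oxidation, and differentiation needs something else that oxidation provides, the facility could get fewer ciliated cells. It might then decide, without justification, that acetyl-CoA is dispensable.

That mechanism is unproven, but 5 mM citrate or acetate can indeed prevent differentiation in these cultures, even after pH adjustment. For the same reason, either could deliver acetyl-CoA and still fail to rescue an oxidation block. The effect may not appear in every laboratory. Before changing production or assaying metabolites, the facility should compare day 5 ciliated and goblet cell transcripts with and without citrate in three independent cultures, lowering the dose if induction suffers.

Whether the cells need cytosolic acetyl-CoA is better asked by taking it away. Inhibit the citrate carrier SLC25A1 or ATP citrate lyase from the onset of differentiation, and score cilia near day 10. A reduction is possible, although published outcomes conflict. An unchanged count should be followed by a histone acetylation measurement to verify depletion, and by knockdown or BMS-303141, before it is trusted.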